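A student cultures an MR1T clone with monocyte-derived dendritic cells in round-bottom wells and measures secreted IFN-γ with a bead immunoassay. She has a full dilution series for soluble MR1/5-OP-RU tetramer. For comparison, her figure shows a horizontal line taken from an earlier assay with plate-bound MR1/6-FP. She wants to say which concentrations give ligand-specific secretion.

**1. Why might the horizontal line mislead?**

It represents direct recognition only. Once dendritic cells can take up MR1/6-FP, large doses may provoke secretion, bending the real control curve upward.

**2. What should replace it?**

She should measure 6-FP at all matching concentrations in the complete coculture, using untreated cocultures as baseline. Evidence for the bend is confined to one clone, so she cannot predict its position.

**3. Which concentration best supports her claim?**

She should choose one where 5-OP-RU produces definite secretion short of its plateau and 6-FP is indistinguishable from baseline.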